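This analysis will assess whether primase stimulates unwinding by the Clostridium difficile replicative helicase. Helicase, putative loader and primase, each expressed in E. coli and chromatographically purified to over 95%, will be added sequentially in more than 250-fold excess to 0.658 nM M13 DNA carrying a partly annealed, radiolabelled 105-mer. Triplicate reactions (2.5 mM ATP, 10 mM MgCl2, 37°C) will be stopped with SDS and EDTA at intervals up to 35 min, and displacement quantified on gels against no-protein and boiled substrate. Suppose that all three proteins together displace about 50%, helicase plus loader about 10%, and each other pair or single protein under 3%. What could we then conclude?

My first thought is that 95% purity leaves room for an E. coli helicase. At more than 250-fold excess, each protein is present at upwards of about 165 nM, so even a 1% contaminant could outnumber the substrate. But an independently active contaminant should reveal itself wherever its preparation is added, and every single protein gives under 3%, as do both pairs containing primase. Adding those backgrounds to the 10% from helicase plus loader gets nowhere near 50%. A contaminant would have to be almost silent until all three preparations met, whereas that dependence is just what I would expect of a replicative helicase that needs loading and activation. An ATPase-dead helicase would test this formally, but I consider contamination an unlikely explanation.

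I also wonder whether primase could merely bind the released oligonucleotide and stop it reannealing. For that to produce a fivefold difference, most of the strands released without primase would have to find M13 again during the reaction. At subnanomolar DNA concentrations, I would roughly expect reannealing to take tens of minutes to hours, so trapping might contribute a little but is unlikely to account for the gap. The early time points, when little free strand has accumulated, will help here. Nor is primase plausibly melting the duplex by itself, given its low activity alone and with either partner.

I would therefore conclude that primase stimulates strand displacement by the helicase in the presence of the putative loader, raising it about fivefold, from 10% to 50%, under these conditions. Helicase plus loader has weak activity, and efficient unwinding needs all three proteins, which also supports a functional role for the loader. The fivefold figure describes the extent of displacement rather than necessarily its rate, and the assay leaves open whether primase improves loading, stabilises the hexamer or increases its speed or processivity.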